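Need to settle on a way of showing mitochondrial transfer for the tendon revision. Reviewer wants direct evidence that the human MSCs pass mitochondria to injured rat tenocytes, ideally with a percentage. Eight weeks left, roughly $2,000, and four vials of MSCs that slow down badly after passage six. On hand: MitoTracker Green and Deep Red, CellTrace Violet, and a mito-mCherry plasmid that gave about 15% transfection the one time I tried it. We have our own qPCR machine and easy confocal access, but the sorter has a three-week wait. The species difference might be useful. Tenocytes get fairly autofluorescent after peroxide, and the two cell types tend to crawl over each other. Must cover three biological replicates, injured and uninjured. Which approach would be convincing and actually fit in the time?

Use the species difference: stain for human mitochondria inside CellTrace Violet-labeled rat tenocytes and count by confocal. That gives direct evidence and a percentage without depending on the sorter. Skip both MitoTrackers, since dye can transfer without mitochondria.

1. In week one, order a human-specific mitochondrial antibody (clone 113-1 is widely used), a rabbit human-specific nuclear antibody, secondaries and species-specific primers, allowing roughly $1,400. Thaw one MSC vial, plan to finish by passage five, and book the sorter for weeks four to six.

2. During weeks two and three, validate staining on each species alone, including injured tenocytes. Put the mitochondrial signal in far-red, where autofluorescence is lower, and set thresholds on fully stained, injured tenocytes without MSCs.

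3. In weeks four to six, run three independent tenocyte preparations, injured and uninjured. Label with Violet before injury, wash out the peroxide and co-culture 1:1 for 24 hours at about 50% confluence to limit overlap.

4. Score about 300 tenocytes per condition per replicate, blinded, from z-stacks at 0.3 to 0.5 µm steps. Require puncta within the Violet cytoplasm in orthogonal views, excluding cells with a human nucleus or overlying MSC process. Compare the three paired percentages, and stain a subset for LAMP1 to assess lysosomal uptake.

5. Sort Violet-positive singlets from parallel wells for human mtDNA qPCR, normalized to a rat nuclear gene. Include a human nuclear target, because a few contaminating MSCs could explain the signal. This supports the imaging but won't give a percentage.

That leaves two weeks for analysis or a repeat. If sorting slips, submit the imaging alone.

If the antibody fails, use mito-mCherry with the same scoring. At 15% transfection it will underestimate transfer, so report a lower bound. It is also worth one dish for live imaging, since a movie of a mitochondrion crossing would be particularly persuasive.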